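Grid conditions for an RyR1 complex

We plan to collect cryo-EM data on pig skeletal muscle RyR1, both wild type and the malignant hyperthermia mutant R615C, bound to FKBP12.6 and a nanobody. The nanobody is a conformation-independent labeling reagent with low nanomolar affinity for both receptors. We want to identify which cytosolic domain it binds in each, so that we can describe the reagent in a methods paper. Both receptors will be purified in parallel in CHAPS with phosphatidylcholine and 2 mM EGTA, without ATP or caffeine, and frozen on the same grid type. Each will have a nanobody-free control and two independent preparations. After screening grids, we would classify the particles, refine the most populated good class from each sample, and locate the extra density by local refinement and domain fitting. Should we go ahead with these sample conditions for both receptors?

You will refine only the most populated good class, so the question is whether that class could lack the label or put it somewhere misleading. This would be a real risk with a nanobody that preferred one gating state. CHAPS with lipid is not a native membrane, and a sensitized mutant might be largely open in it even with calcium chelated. However, your nanobody is conformation independent and binds both receptors tightly, so the dominant class should carry it whether the pore is open or closed.

A cytosolic domain remains recognizable when it tilts, and you are making no claim about what caused any tilt. Local refinement should recover a small label on a mobile corner well enough to name the domain. The controls without nanobody distinguish it from FKBP12.6, while the second preparations test reproducibility and screening should expose poor ice or preferred orientation.

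These conditions suit the assignment you need for the methods paper, so proceed with both receptors as planned.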